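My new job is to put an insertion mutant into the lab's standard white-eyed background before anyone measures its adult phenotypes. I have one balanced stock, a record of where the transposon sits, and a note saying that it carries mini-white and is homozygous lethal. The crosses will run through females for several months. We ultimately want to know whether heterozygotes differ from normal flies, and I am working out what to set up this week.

I should give every eye shade its own line and genotype them all before choosing one. The balancer could be holding an unlisted insertion together with ours, and recombination in females would separate them. Pigment depends on position and copy number, so ours might turn out to be faint. Taking the reddest virgins could lose it, and taking all coloured virgins together would leave a mixture. The lethality note offers no protection, since another insertion could kill homozygotes too.

First, I will order primers for three reactions. One spans the junction from the transposon into our gene, one lies within the transposon, and one amplifies ordinary genomic DNA to check the extract. The starting stock and recipient strain will go on every gel.

Next, I will inspect each generation, comparing only flies of matching age and sex. Whenever shades differ, I will set up separate founders, making sure to include the palest, and extract their DNA once larvae appear.

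The junction band decides which lines continue. Flies with the internal band but no junction band have an element somewhere else, and I will save such a line as a control. If nothing has the junction, I start over from the balanced stock. Positives could still have two elements, so I will cross on until their pigmented progeny share one shade, then repeat the PCR.

Finally, I will measure transcript and phenotypes against wild-type siblings. A real heterozygote might lose only a quarter of its mRNA, which is −log2(0.75), or roughly 0.4 cycles, so I will collect about six biological replicates. A wrong line need not look normal and might even express more.

Little is known about how common such extra insertions are, and I cannot assume pale means correct. Closely linked or similarly coloured insertions could also escape my sorting. Ruling those out would take mapping or a copy-number assay.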